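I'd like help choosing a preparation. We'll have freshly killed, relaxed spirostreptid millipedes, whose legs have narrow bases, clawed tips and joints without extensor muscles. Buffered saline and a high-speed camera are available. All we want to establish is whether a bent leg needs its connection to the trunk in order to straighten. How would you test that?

Any such test removes a source, and an effect can persist strongly after its obvious source is dealt with. Mouse kidney extracts, for example, can keep high native phosphatase activity after treatments meant to silence it, which then gets mistaken for an introduced reporter enzyme.

Your legs may likewise stay hydraulic after removal, since their narrow bases probably retain fluid that bending pressurizes. That would mislead someone who took recoil as proof of elasticity. For your question, though, trapped fluid and elastic tissue give the same answer, because both work without the trunk.

Simply film an attached leg in saline, detach it whole, and promptly repeat the same bend. If it still straightens quickly, report that the trunk connection is unnecessary.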